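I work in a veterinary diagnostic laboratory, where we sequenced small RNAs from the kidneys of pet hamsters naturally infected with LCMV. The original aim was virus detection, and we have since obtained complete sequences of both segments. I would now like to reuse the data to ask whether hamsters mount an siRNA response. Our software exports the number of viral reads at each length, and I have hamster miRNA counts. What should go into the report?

A quick sum of 21–23-nt reads could credit hamster Dicer with fragments it never made. LCMV 5′ ends yield abundant, apparently Dicer-independent RNAs with one non-templated G. They center on 20 nt but reach into that range, and even purifying RISC would leave them present. Their contribution in hamster kidney is uncertain, so measure it.

Realign locally to hamster and viral sequences, allowing up to three soft-clipped bases and counting these toward length. Count multimapping reads once. List the commonest viral reads, then mark those starting at any of the four segment ends with the extra G. Look for a trailing C in reverse-strand records, and check whether your assemblies have incorporated the base. Retain unmarked terminal reads, since the ends are also rich in likely siRNAs.

Report 1,000,000 × unmarked 21–23-nt viral reads from both strands ÷ hamster miRNA reads. Beside it, give the value including marked reads of those lengths, as some could be true siRNAs. If the strands lack a peak near 22 nt, claim only candidate siRNA-sized reads.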